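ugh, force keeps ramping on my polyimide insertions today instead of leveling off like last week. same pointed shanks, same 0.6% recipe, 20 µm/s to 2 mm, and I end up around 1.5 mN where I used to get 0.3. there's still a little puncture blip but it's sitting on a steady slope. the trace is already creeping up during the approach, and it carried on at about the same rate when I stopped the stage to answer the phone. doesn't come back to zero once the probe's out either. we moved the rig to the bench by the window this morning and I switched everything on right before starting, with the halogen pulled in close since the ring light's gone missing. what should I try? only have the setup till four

This is almost certainly thermal drift in the force sensor, since the signal climbs without contact or motion. The halogen is my first suspect, followed by electronics warming up and sun or drafts from the window.

Switch the lamp off, close the blind, and box in the rig, leaving the electronics on. Log in air with the stage still. If the slope changes when you toggle the lamp, keep it well back or use a phone light. Otherwise, allow 30 to 60 minutes of warmup, keeping the gel covered. Aim for under 0.03 mN of drift per 100 seconds, the length of one insertion.

If it's still drifting by three, record 30 seconds in air before and after each run and subtract a line fitted through both. Today's traces may be salvageable too, if the drift was linear.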